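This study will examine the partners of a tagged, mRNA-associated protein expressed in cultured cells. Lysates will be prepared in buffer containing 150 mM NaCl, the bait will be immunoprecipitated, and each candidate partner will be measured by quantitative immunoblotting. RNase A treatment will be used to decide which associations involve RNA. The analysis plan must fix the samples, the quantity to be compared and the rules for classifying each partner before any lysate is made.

Rationale. Survival of a digest at 150 mM NaCl will not be sufficient evidence of RNA independence. Overexpressed CERKL retains PABP, HSP70 and RPS3 under that treatment, and in high salt alone, but binds less of all three after digestion in high salt. Tight packing may protect the RNA until salt loosens the complex.

Samples. One lysate will be divided into three pairs of tubes, adjusted to 150, 450 and 600 mM NaCl before any enzyme is added. One tube per pair will receive RNase A to 100 µg/mL and the other an equal volume of buffer. All six will be incubated identically and then immunoprecipitated. Every concentration needs its undigested tube, since loss caused by salt would otherwise be mistaken for loss caused by digestion.

Quantity. Partner signal will be divided by bait signal in each eluate. At each salt concentration, retention will be calculated as (partner/bait with RNase) ÷ (partner/bait with buffer). The three buffer tubes will also be compared to show the effect of salt alone.

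Classification. Partners of one bait can behave differently, so each will be judged separately.

1. A partner released by RNase at 150 mM will be called RNA-dependent without further testing.
2. A partner that persists in high salt alone and drops only when RNase is also present will be called RNA-dependent at high salt.
3. A partner removed by salt alone will be retested with a fresh pair at an intermediate concentration, such as 300 mM, as the range that suits CERKL might not suit this bait.
4. A partner that remains bound and is unaffected by digestion throughout will be called RNA-independent under the conditions tested.

Every partner that survives the 150 mM digest will remain unclassified until its high-salt pairs have been quantified.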